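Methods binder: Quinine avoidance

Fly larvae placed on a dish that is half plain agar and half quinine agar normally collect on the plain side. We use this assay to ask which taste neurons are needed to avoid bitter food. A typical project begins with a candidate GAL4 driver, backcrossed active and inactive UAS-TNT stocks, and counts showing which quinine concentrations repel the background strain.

1. Breed larvae carrying each TNT form with and without the driver. The active strain can apparently blunt odor attraction on its own despite backcrossing, and comparison with inactive TNT would credit that loss to the neurons. The evidence concerns one odor assay, so these crosses check whether taste is affected too.

2. Titrate quinine on the three unsilenced genotypes, and fix the lowest concentration that all avoid strongly and similarly. Watch driverless active TNT most closely, because a maximal wild-type response does not guarantee its performance.

3. Test all four together, using about 20 dishes of 50 larvae each, so that daily variation is shared. Score avoidance as (plain − quinine)/(plain + quinine).

4. Fit a driver-by-TNT-form ANOVA. Require weaker avoidance in silenced larvae than in both active alone and driver with inactive in post-hoc tests, since each excludes a different explanation.

5. Subtract the driverless active-minus-inactive difference from that with the driver to remove the strain's contribution. Give a confidence interval.

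6. Check specificity with an unrelated driver and, where possible, a receptor mutant. Limit claims to the tested concentration, because pathways may vary with dose.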